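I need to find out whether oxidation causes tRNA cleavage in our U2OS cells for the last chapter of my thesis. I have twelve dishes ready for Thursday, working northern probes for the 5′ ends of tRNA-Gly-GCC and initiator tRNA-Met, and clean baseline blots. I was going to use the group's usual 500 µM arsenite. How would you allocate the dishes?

Build the experiment around 100 µM menadione, harvesting at 2 hours. Arsenite will give you halves, but it does so even with the antioxidant N-acetylcysteine (NAC) present, so those bands would not establish your claim. The menadione response disappears with NAC.

Use duplicate dishes for six conditions: vehicle, menadione and 500 µM arsenite, each with or without 5 mM NAC. The arsenite dishes let you check the contrast yourself, which matters because other groups report mixed results.

Hybridize with both of your probes, then with one for precursor tRNA-Tyr fragments, which signal inhibition of the RTCB ligase. Expect the strongest halves from menadione, since it both frees RNases from their inhibitor RNH1 and oxidatively inhibits RTCB, which probably reseals the cuts. Arsenite only frees the RNases, giving modest bands. Hydrogen peroxide is a poor substitute because it only inhibits RTCB, leaving little cut RNA to accumulate.

Before writing up, repeat with independent cultures and confirm protection with a non-thiol antioxidant, as NAC can react directly with menadione.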